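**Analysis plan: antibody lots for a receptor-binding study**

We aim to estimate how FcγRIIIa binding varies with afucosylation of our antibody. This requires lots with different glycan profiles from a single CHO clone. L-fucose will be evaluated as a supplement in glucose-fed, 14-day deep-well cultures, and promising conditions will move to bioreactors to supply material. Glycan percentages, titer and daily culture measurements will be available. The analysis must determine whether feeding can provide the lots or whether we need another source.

**Rationale.** The binding study needs a spread in afucosylation. Fucose can appear nearly inactive as a bolus over full glucose, yet lower complex afucosylation when it replaces a substantial part of the glucose feed. Testing boluses alone could therefore cost us a usable source of lots. The cause is unknown, the evidence for the contrast is narrow, and laboratories report differing results, so we will check it in our clone.

**Conditions.** One replicated run will include glucose alone, our customary bolus and a replacement series. If S is the normal mass of glucose per feed and f is the fraction replaced, each sugar feed from day 4 will contain f × S of fucose and (1 − f) × S of glucose. We will test fractions of 66.6%, 33.3% and 16.7%.

**Monitoring.** We will follow viability, osmolality and residual glucose, and try a lower fraction wherever glucose is exhausted.

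**Glycan calculation.** Fucose also lowers high-mannose glycans. For each culture, we will subtract high-mannose from total afucosylated glycans to obtain complex afucosylation, then divide by the mean of that quantity in the controls. High-mannose content will be reported beside each lot's binding result.

**Yield.** Titer will be analyzed for every condition. For planning, we expect high replacement in plates to lower complex afucosylation by roughly a quarter of its control value, and 33.3% to give about half that shift while preserving titer. Bioreactor volumes will allow for losing about a fifth of the product at high fucose.

**Confirmation.** Effects vary between lines, and the largest bioreactor shift may occur at an intermediate fraction. We will confirm hits in bioreactors and relate binding to each lot's measured glycans.

**Decision.** We will keep the bolus if it works. Otherwise, we will use the lowest fraction that separates the lots usefully at acceptable titer. We will seek another source only if neither regimen delivers this.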